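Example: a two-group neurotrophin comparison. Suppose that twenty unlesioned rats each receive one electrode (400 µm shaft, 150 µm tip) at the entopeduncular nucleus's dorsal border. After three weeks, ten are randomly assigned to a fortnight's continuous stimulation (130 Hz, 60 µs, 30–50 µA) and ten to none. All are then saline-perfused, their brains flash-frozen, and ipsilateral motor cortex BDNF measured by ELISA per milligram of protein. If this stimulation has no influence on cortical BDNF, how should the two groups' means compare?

Think of what a neuron in that motor cortex goes through. On the day of surgery, a shaft passes through its hemisphere, bringing depolarisation, inflammation and possibly a burst of BDNF expression. Over the next three weeks that response largely subsides, leaving a glial sheath along the track. Could the injury mimic or mask a stimulation effect? It would have to differ between groups, yet every rat has the same implant for the same five weeks, and assignment comes after surgery. Any lingering change should shift both means together.

On the final day, the neuron experiences handling, anaesthesia, a few minutes of saline perfusion and then freezing. BDNF transcription responds quickly to activity and stress, but the total tissue protein changes more slowly, so those minutes are unlikely to alter it much. Both groups go through that sequence anyway, and perfusion clears blood-borne BDNF from both. What you measure should still reflect the preceding fortnight.

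If stimulation has no influence, you should expect the two means to be about equal in BDNF per milligram of protein, with a ratio near one and only sampling and assay scatter between them. Both might differ from never-implanted rats, but that would not affect your comparison.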